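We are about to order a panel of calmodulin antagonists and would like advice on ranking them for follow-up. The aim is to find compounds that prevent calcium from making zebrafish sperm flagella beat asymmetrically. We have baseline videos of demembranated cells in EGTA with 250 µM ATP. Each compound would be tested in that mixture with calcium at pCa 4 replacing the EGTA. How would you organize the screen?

Your ranking depends on a vehicle control that beats asymmetrically in calcium, and at 250 µM ATP it may not beat at all. Although added ATP speeds up active flagella, it reduces their number, much more severely at pCa 4 than in EGTA. You could have no waveforms to rank.

Begin with vehicle alone. Run 50, 100, 150 and 200 µM ATP with and without calcium, always including 50 µM ADP for more consistent frequencies. Judge each mixture by the share of cells beating steadily, logging speed separately. Lock in the best performer in calcium for the entire screen. It will probably be near 50 µM, but the boundary is not well established and needs this check in your buffer.

Then add compounds and film head-tethered sperm at around 100 frames per second. From at least five frames covering one beat, fit pooled tangent angles to θ(s) = κs + b, where s is arc length. Rank compounds by how closely |κ| returns to its EGTA value. List the share beating beside each score so that paralysis is never counted as success.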